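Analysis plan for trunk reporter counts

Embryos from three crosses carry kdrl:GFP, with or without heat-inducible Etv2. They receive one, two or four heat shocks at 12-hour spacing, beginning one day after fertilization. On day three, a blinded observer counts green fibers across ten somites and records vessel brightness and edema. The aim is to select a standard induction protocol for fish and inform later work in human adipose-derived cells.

We will treat shock number as categorical and compare each schedule with one shock, accounting for clutch. Fitting a rising dose curve would mislead, because repeating a normally short-lived specification signal can remove its target's response. We expect abundant green fibers after one shock and approximately zero after four. Zeros will be retained, and vessel loss and edema compared with equally heated noncarriers. Prior support is only qualitative, so these contrasts will test it. Human cells can convert under sustained ETV2, so their pilot will include ten-day induction with TGF-β inhibition, with and without subsequent withdrawal.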